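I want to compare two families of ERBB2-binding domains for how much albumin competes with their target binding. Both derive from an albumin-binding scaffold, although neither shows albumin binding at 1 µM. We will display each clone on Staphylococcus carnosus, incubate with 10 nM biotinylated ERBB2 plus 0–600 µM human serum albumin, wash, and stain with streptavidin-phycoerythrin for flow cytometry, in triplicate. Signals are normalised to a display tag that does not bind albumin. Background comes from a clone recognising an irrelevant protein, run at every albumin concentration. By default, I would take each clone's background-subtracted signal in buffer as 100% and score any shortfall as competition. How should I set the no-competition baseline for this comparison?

Your signal is the biotinylated ERBB2 still on the cells after washing, per displayed domain. Competition would lower it, but it will also respond to anything else albumin does to the availability or binding of ERBB2.

The tag corrects for display level and does not itself bind albumin. Free biotin in the albumin should be washed away before the streptavidin arrives. Seeing no albumin binding at 1 µM does not exclude competition, since a dissociation constant of 100 µM would give about 1% occupancy there and 86% at 600 µM in the absence of target. That is the effect you want to measure.

However, 600 µM albumin is about 40 mg/mL, which is a very different solution from buffer. It can keep dilute ERBB2 from sticking to plastic and favour binding through crowding, raising the signal. It could also slow association or weakly sequester ERBB2, lowering it. Your irrelevant clone captures changes in background, but it has no specific ERBB2 binding for these effects to act on, so subtracting it cannot correct them.

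Would they cancel between families? They might preserve the ranking of clones with similar affinities, but they would distort the amount of competition. If albumin raised binding by half while competition removed a third, you would read 100% and conclude that nothing happened. A nearly saturated clone would also respond less to available ERBB2 than a weak one, so an affinity difference could look like a family difference in competition.

You therefore need a baseline that binds ERBB2 in the same albumin solutions. Display an ERBB2 binder from a scaffold with no albumin-binding ancestry, such as an affibody or DARPin, with the same tag, and run it at every albumin concentration. Choose one whose occupancy at 10 nM resembles that of your clones, using one per family if they differ substantially, because a saturated reference would stay flat and falsely reassure you.

Keep your background subtraction, express each clone relative to its own buffer signal, and divide by the reference's corresponding value at each albumin concentration. Take that reference curve as 100%, and score only the shortfall below it as competition.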